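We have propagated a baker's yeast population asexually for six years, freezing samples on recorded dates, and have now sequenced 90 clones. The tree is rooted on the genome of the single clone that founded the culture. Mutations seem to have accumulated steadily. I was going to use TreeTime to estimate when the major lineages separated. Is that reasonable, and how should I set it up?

A hasty rejection of TreeTime would cost you a needless change of software. Its weakness arises when the root is unknown and is chosen by root-to-tip regression, which can misplace it. In that case, joint estimation in BactDating, treedater or LSD is preferable. Your sequenced founder already fixes the root, and with the true root supplied, TreeTime should pass diagnostics about as often as those programs. Go ahead with your alignment, tree and dates, adding `--keep-root` so that the rooting is preserved. Check the fit as usual and report split times with their uncertainty.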